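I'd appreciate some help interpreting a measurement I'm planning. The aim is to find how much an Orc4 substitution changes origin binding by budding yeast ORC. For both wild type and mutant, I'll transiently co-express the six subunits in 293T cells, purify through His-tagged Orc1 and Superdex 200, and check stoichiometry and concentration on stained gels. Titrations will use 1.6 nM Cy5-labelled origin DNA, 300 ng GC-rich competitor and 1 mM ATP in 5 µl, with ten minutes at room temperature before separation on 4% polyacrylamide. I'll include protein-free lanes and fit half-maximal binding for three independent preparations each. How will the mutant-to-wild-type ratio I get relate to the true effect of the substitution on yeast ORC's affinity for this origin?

The detail that stands out is that this is yeast ORC made in human cells and purified in only two steps, so one might ask whether it will recognise DNA normally. Origin recognition, however, is built into the yeast subunits and their ATP-bound assembly, and it needs no additional yeast factor or yeast-specific modification. You are supplying all six subunits and ample ATP, selecting assembled complex by size and checking stoichiometry. Human ORC should be scarce beside the overexpressed protein and lacks this sequence specificity.

To distort the ratio, the host or purification would have to affect mutant and wild type differently. A shared reduction in active fraction raises both midpoints by the same factor and cancels, while three independent preparations will reveal batch variation. I would not expect the expression system to change your answer.

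The binding conditions set how precisely to read the number. Your competitor is at 60 ng/µl, or roughly 90 µM base pairs, so it will take up some ORC and make both midpoints higher than the intrinsic dissociation constants. That factor also largely cancels, provided the substitution leaves nonspecific binding about the same. At half saturation, the probe holds 0.8 nM ORC, which matters only if your midpoints are in the low nanomolar range. For illustration, midpoints of 10 and 50 nM give a ratio of 5.0, against about 5.3 after correction. A fit that includes probe depletion handles this, and ten minutes is a reasonable incubation at these concentrations.

Your mutant-to-wild-type ratio should therefore be a good estimate of the substitution's effect on affinity for this origin, within the scatter among preparations. A ratio near five means roughly fivefold weaker binding, and a ratio near one means little change. Report it as the fold change in apparent dissociation constant under these conditions, with a confidence interval calculated from the log midpoints.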